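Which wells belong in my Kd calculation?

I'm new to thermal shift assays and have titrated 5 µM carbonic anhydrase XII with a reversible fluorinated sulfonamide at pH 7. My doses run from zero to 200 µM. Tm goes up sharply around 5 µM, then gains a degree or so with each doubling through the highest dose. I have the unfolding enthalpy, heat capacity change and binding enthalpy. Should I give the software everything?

The standard approach is to fit every dose to an equilibrium model, and its weakness is that it understates affinity when Tm stops rising at one ligand equivalent. That can happen with reversible picomolar binders, possibly because they dissociate too slowly during heating. One then anchors the model at the ligand-free and first saturated points and checks the answer at a pH that weakens binding.

Your Tm, however, increases with every doubling out to forty equivalents. That is what equilibrium predicts, so use all your wells.

Fit Lt = (Ku − 1)[Kd + Pt/(2Ku)], where Lt and Pt are total molar ligand and active protein. Both Kd and the unfolding constant Ku are evaluated at each Tm in kelvin. Have the software calculate Ku from your ligand-free Tm, holding the unfolding enthalpy and heat capacity change fixed. Then use your binding enthalpy in the van 't Hoff equation to report Kd at the temperature you want.

The sharp rise near 5 µM simply reflects the protein filling up, which this equation already handles. Inspect the residuals as you normally would.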